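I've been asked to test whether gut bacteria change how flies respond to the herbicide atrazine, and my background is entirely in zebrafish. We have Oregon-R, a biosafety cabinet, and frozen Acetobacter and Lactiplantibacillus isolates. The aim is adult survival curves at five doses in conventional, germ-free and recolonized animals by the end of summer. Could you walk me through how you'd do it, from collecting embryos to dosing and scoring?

I'd derive all three groups from one embryo collection, allowing two weeks to get adults and a month for scoring.

1. Collect embryos on yeasted juice agar for under 18 hours. Reserve some unbleached for the conventional group.
2. In the cabinet, treat the rest with 0.6% sodium hypochlorite twice for 2.5 minutes, then rinse three times in sterile water.
3. Rear all groups on autoclaved food at 25°C, with about 40 embryos per vial.
4. Grow both isolates in MRS at 30°C, shaking only Acetobacter. Wash, adjust to OD600 0.1, mix equally and add 50 µL per recolonized vial.
5. Pilot atrazine from roughly 10 µM to 2 mM in food cooled to 55°C, watching for precipitation. Keep DMSO equal and at most 0.25%, since germ-free flies can die at levels conventional flies tolerate, mimicking bacterial protection against atrazine. If the 400× stock won't dissolve, lower the top dose or disperse the powder directly in food.
6. Give each group five doses, vehicle and solvent-free food. Even 0.25% isn't guaranteed harmless, including in recolonized flies, so pilot both controls and lower DMSO throughout if it reduces survival.
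7. Start adults at three to five days old, with five vials of 20 per condition. That's 105 vials per sex, so begin with one sex.
8. Count deaths daily, flip aseptically every two to three days, and censor escapees.
9. Plate homogenates on MRS initially and weekly to verify sterility and colonization.

Run three staggered batches and test the dose by microbiota interaction in a Cox model accounting for vial and batch, with each group's vehicle as its baseline. Germ-free larvae develop more slowly, so match ages from adult emergence. Also check your stock for Wolbachia by PCR, since it survives bleaching.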